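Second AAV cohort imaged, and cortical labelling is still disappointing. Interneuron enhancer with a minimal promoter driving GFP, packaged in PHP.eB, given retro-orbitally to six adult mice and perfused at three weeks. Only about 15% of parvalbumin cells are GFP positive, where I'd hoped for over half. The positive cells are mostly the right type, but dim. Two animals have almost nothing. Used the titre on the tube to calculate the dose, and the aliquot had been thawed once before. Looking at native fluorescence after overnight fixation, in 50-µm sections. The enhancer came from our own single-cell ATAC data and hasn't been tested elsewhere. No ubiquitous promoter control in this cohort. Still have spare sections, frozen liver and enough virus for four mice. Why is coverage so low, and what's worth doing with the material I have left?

My best bet is weak expression that native fluorescence is undercounting, with failed injections in the two blank mice. Dim cells of the right type are encouraging for an untested enhancer.

Stain the spare sections with anti-GFP and anti-parvalbumin first, using a far-red secondary for GFP to avoid autofluorescence. Overnight fixation dims GFP, and amplification may raise coverage considerably. If so, you mainly have a detection problem.

Next comes delivery. Run qPCR for vector genomes in the livers. Very low copies in the blank animals indicate missed injections, while low copies throughout suggest underdosing. Retitre a few microlitres alongside, since label titres can be several-fold out, although one thaw rarely matters much. Check the strain too, because PHP.eB needs a permissive LY6A, as in C57BL/6J. BALB/c responds poorly, and mixed backgrounds can vary between animals. Plenty of vector in the liver with a blank brain would fit that.

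Hold the remaining virus until you have those results. Then inject two or three C57BL/6J mice at 3 to 5 × 10¹¹ genomes each, mixed with about 1 × 10¹¹ of a ubiquitous red PHP.eB reporter. Wait four to six weeks and postfix for only two to four hours.

Broad red labelling with sparse GFP after staining would implicate the enhancer. In that case, try three tandem copies of its core, or switch to an established parvalbumin enhancer such as S5E2.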